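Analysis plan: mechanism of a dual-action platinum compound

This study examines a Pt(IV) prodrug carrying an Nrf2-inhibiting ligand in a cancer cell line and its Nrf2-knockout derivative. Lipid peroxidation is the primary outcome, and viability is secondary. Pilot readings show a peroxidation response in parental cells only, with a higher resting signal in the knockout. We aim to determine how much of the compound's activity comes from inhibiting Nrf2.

A simple genotype comparison could overstate target dependence. Both payloads are released by reduction, which Nrf2 loss may slow by lowering SLC7A11 and cystine import. A raised baseline is compatible with either explanation, so our conclusion will rest chiefly on step 3.

1. Each line will receive vehicle, prodrug, cisplatin, free ligand, and cisplatin plus ligand at matched doses. Cisplatin bypasses reduction, whereas ligand-free Pt(IV) would not. RSL3 will test assay headroom only.

2. We will report peroxidation baselines beside fold changes, along with absolute glutathione and its depletion, calculated as 1 − treated/vehicle. Glutathione levels can neither establish nor exclude impaired activation, since protein cysteines may perform the reduction.

3. We will measure uptake as total cellular platinum, and release by LC-MS of intact prodrug and liberated ligand. DNA-bound platinum divided by total cellular platinum is the fallback release measure. Both lines will be sampled at several times, alongside peroxidation and viability, because activation may merely be delayed.

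4. Nrf2-overexpressing cells will test the target without restricting reductants. A smaller but persistent response will suggest partial dependence.

5. Published findings on the need for glutathione conflict, and the concern may not apply to this compound. We will check by treating parental cells with buthionine sulfoximine and measuring uptake and release, which viability cannot reveal.

A knockout that responds to cisplatin but not to the prodrug will point to an uptake or activation defect, whatever its glutathione content. Lower release with comparable uptake will be read as impaired activation. Comparable uptake and release, with headroom, will support target dependence. If the ligand alone lowers Nrf2 targets without raising peroxidation, we will describe it as a possible sensitizer to platinum.

Until these controls are complete, we will state only that the response is absent in the knockout.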